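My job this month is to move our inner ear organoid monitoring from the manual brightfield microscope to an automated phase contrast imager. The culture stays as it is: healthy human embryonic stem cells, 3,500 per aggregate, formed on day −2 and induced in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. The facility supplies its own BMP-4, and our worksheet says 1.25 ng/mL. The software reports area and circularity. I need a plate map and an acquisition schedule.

Filling every well at 1.25 ng/mL would be easy, but the facility's BMP-4 is a different preparation. I would expect our dose to survive a switch between healthy lines. I cannot expect that across suppliers, where the requirement is said to rise as high as 20 ng/mL. That is only an informal report, but it tells me that trying half and double could miss entirely.

Phase contrast shows the outer epithelium too, so I can let its thickness set the dose. I am aiming for about 36 µm on day 3.

My plate map will have seven rows of ten aggregates, receiving 0, 0.625, 1.25, 2.5, 5, 10 or 20 ng/mL on day 0. The essential scan is on day 3. I cannot let that booking slip, because roughly half of lines become too dense to read afterward.

Area and circularity behave too inconsistently between lines to choose a dose. I will check the imager's pixel scale, export the pictures, and draw three measurements across the outer layer of each aggregate. Those give one mean per aggregate, and those means give one per row.

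I will take the row closest to 36 µm. The expected standard deviation is around 6 µm, so 30 to 42 µm is sensible, although I should not program it as a validated pass mark. More BMP-4 thins the layer, so 50 µm means going up and 25 µm means coming down.

Since other groups' experience is mixed, I need to verify the choice here. I will stain around day 21 for vesicles carrying CDH1, TFAP2A, SOX10, SOX2 and SIX1, then for MYO7A from about day 65. The imager could mistake late ependymal vesicles for otic ones, but those are TTR-positive and SOX10-negative.

Finally, I will log thickness, lot and dose together, freeze concentrated single-use aliquots at −80°C, and schedule replacement in six months.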